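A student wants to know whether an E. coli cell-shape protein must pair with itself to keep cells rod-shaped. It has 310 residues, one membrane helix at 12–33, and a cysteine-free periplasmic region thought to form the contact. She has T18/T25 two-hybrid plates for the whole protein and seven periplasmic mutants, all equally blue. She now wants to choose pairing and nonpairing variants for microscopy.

**Can she classify all seven as pairing normally?**

No. Full-length fusions can stay blue despite real defects, possibly because anchoring concentrates them or native partners bridge them.

**What should she do before choosing?**

She should fuse T18 and T25 to the N-terminus of residues 32–310, without a signal peptide, keeping the domain cytoplasmic. Each mutation goes into both fusions. If wild type clearly exceeds empty vectors, pale mutants with normal immunoblots are her pairing-defective candidates.

**How can she check them?**

Evidence for this approach is limited, so she should crosslink representative full-length variants in cells.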